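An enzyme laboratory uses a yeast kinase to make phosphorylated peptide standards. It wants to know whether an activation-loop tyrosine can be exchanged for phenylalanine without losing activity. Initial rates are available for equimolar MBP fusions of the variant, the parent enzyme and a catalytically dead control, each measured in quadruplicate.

Model each rate as background plus intrinsic activity multiplied by a construct factor, f. The dead control supplies the background, so

R = (variant − dead)/(parent − dead) = intrinsic ratio × f(variant, tag)/f(parent, tag).

The factors cancel only if the tag affects both proteins equally. It may not, since a variant can work with MBP and fail with GST while its parent tolerates both. Replicates and different detectors leave f unchanged. Therefore, measure R with MBP, with GST and after tag removal. Accept the substitution only if activity persists throughout, judging differences against variation between independent preparations.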